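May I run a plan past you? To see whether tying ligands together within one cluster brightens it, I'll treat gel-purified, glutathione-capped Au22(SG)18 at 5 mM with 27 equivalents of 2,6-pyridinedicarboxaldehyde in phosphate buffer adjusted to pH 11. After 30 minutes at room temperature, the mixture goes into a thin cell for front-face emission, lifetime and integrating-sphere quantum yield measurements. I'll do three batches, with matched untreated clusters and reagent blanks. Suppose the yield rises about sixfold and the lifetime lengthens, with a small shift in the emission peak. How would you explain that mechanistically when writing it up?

I expect glutathione's amines to be largely deprotonated at pH 11 and to form imines with the dialdehyde. A higher yield with a longer lifetime would fit a stiffer shell and slower nonradiative decay. But joining separate clusters can give the same signature, so I need to compare the two routes.

At 5 mM, cluster centres are about 7 nm apart, and each cluster is roughly 3 nm wide, so they collide constantly. There are 90 mM amines and 135 mM dialdehyde. Once one end attaches, the other sees amines on its own cluster at an effective concentration I would roughly put at 0.1 to 1 M, against up to 0.09 M on other clusters. Something like a tenth to a half of bridges could therefore join clusters. With 18 amines each, only about 6% need to link outward to average one connection per cluster. The threefold excess of aldehyde groups will cap some amines and restrain growth, but if bridging is extensive enough to stiffen the shell, substantial oligomer formation is likely too. Neither untreated clusters nor reagent blanks would reveal this, and a small peak shift doesn't exclude it.

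I would write that dialdehyde treatment suppresses nonradiative decay, after checking the rates using Φ/τ and (1 − Φ)/τ. I would not assign the sixfold gain to links within single clusters, because this sample probably includes cross-linked aggregates that contribute to it. To separate them, I would run the reaction at roughly 10 to 50 μM clusters, titrating the dialdehyde to maintain imine formation, and compare sizes by diffusion NMR, light scattering or gel mobility. Diluting afterwards may either retain aggregates or hydrolyse the links. Brightening that persists in demonstrably monomeric clusters would justify the intracluster explanation.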